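A protein purified from E. coli in 6 M urea and dialyzed overnight can show traces of ATP and ADP by LC-MS/MS even when no ATP has been added. Assuming that denaturing purification guarantees zero background can therefore lead you to count those traces as binding or hydrolysis of added ATP. The usual ATP-only blank measures spontaneous hydrolysis, but it cannot reveal anything that arrives with the protein.

One untested explanation is that host nucleotides stay with the protein through purification. The traces could instead come from instrument carryover or contamination during extraction. The difference matters because nucleotide in the preparation must be accounted for, whereas assay contamination must be removed.

Alongside the ATP-only blank, extract protein that never received ATP, handling it like your ATP-treated samples. This costs extra protein. Also extract and inject buffer-only blanks among the ATP-treated samples, because a separate clean run cannot reveal contamination or carryover from those samples.

Before interpreting small signals, use fresh reagents to extract two amounts of untreated protein in replicate, alongside buffer alone. Inject these after a clean solvent blank, before standards or ATP-treated samples. Then spike the extracts to confirm that traces are detectable; otherwise improve sensitivity and repeat. Signal that exceeds the blanks and rises with protein places nucleotide in the preparation, whatever its origin, so measure each batch. If blanks show signal, remove the contamination and repeat. If unspiked extracts show nothing, that batch needs no correction.

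When the preparation carries enough nucleotide to affect your result, first try incubating the same batch without ATP and subtracting its nucleotide content, per mole of protein, from that of the ATP-treated sample. This gives the net gain, which misses added nucleotide that merely replaces what was already bound.

These traces are known from refolded Synechocystis PspA, a rod-forming protein. They may not occur with every batch, protein or purification method, but do not assume that yours is free of them.

An ATP-only blank is sufficient for measuring hydrolysis when the ADP formed far exceeds both that blank and the protein's binding capacity. You can also skip the extra extraction when following hydrolysis of excess radiolabeled ATP, because unlabeled nucleotide gives no signal. When your conclusion rests on small amounts of unlabeled ATP or ADP, include the protein that never received ATP.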